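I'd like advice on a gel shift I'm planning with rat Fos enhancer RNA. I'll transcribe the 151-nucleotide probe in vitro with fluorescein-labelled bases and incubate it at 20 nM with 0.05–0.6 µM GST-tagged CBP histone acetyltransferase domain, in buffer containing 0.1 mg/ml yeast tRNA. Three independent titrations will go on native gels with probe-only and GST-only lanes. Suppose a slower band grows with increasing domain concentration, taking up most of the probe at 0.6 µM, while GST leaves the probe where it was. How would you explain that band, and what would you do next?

A band that grows with protein as free probe disappears is what you would expect from an RNA–protein complex. The tag is an unlikely cause, since GST alone leaves the probe in place, although GST dimerisation could strengthen the apparent affinity.

Could it be mere electrostatic stickiness? Your tRNA is roughly 4 µM, about a hundredfold excess over probe by mass, so wholly indiscriminate binding should be substantially competed. However, tRNA is short and compact, so the domain could still prefer longer or less structured RNA regardless of sequence. That limits claims of specificity without undermining binding. Aggregation is also unlikely if the band is discrete and enters the gel.

I would read the band as the CBP acetyltransferase domain binding Fos enhancer RNA in vitro, with half-maximal binding below 0.6 µM under these conditions. Next, fit the fraction bound to obtain an apparent affinity, and compete with unlabelled probe, which also checks that binding doesn't depend on fluorescein. Compare that competition with scrambled and unrelated RNAs of the same length to test selectivity. Then map the binding region and ask whether the RNA changes acetyltransferase activity or associates with CBP in cells.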